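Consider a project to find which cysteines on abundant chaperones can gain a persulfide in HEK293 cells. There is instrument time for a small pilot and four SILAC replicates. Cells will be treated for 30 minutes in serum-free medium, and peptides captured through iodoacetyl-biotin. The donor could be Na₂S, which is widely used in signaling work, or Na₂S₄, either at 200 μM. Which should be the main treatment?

A survey of what can be modified requires a treatment that actually challenges the targets within the exposure. A compound that depends on a preliminary reaction may report mainly on how slow that reaction is, and make receptive targets look inert.

Of these donors, Na₂S has that dependence, because sulfide and a reduced thiol cannot form a persulfide without oxidation. Na₂S₄ transfers sulfur directly. This probably helps explain why, under the proposed conditions, Na₂S can increase almost no sites while Na₂S₄ increases the great majority. Choosing the familiar salt risks a map that omits nearly every susceptible chaperone cysteine.

The main treatment should therefore be Na₂S₄. Swap labels across the four replicates, require quantification in three, and normalize to non-cysteine peptides in the unenriched input.

The evidence on sulfide is mixed, however. In other laboratories and cell types, 1 to 24 hours of exposure can raise total persulfidation, and the source of the difference is untested. Use the pilot to compare Na₂S with vehicle in the project's own cells and assay, keeping Na₂S₄ beside it as the positive control.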